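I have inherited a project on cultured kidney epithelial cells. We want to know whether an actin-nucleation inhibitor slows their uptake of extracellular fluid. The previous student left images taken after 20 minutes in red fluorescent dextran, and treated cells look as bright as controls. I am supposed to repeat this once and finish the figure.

Repeating it would only confirm how much dextran stays inside. Cells can discharge fluid within minutes, and if this inhibitor also slows discharge, retention could conceal a large entry defect. I don't yet know how fast ours release it.

I'll measure entry with individually timed 1-minute pulses at 1–2 mg/mL. If they're dim, I'll improve detection and keep the pulse short. Separately, I'll load untreated cells for two hours, wash, and follow dextran loss in inhibitor or vehicle, especially over the first five minutes. I need both results before writing "no effect."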